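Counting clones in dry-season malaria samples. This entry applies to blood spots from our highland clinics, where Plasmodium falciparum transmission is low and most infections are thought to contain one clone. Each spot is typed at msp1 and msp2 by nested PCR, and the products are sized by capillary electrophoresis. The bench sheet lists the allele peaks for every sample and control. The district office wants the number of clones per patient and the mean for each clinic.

Low-transmission samples need special care when THE REAL McCOIL infers clone numbers from biallelic SNP calls. A generous upper bound, maxCOI, can let a single-clone sample receive a very high estimate, especially if it has many missing or minor-allele calls. These samples, however, are typed by fragment length, and their alleles are counted directly. There is no fitted model or upper bound, so use the ordinary count.

1. Check the controls, because contamination adds alleles that the patient never carried.
2. Remove stutter and peaks below the validated threshold, because these also inflate counts.
3. Count distinct alleles at each marker across its allelic families. Blood-stage parasites are haploid, so each clone contributes one allele per marker.
4. Record the larger of the two counts, since adding them would count clones twice.
5. Average over successfully typed patients at each clinic, because failed amplification does not mean zero clones.

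Report the counts as minimum values, since clones can share fragment sizes and scarce clones can escape detection.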